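The band for a fully assembled mutant membrane channel can be missing from a blot probed with antiserum, yet appear with an antibody against its tag. The antiserum's sites may be buried in the intact complex, although the explanation is unsettled.

Likewise, one antibody gives weak bands for the lipid carrier ApoE when it carries sialic acids, possibly because these sugars obstruct binding. Removing them strengthens the signal. In each case, protein goes unseen despite being there.

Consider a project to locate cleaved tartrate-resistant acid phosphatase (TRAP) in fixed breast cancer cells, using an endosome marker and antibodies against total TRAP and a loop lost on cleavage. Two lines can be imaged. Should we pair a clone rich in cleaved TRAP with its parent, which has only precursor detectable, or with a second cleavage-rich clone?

The identification rests on one antibody's silence, which can reflect concealment as well as loss. The total antibody, like the tag antibody, shows that protein is present, while the loop antibody may overlook it as the antiserum and ApoE antibody do. Two similar clones could therefore agree in exaggerating the cleaved pool.

Choose the parent. Cells without detectable cleaved TRAP also show total-positive, loop-negative vesicles, probably containing precursor with its loop hidden, and no counterpart of sugar removal is established. Verify both lines on reducing blots, then stain and image at least three independent cultures identically. Compare the gap between the antibodies' correlations with the marker. If that gap persists in the parent, assign no isoform.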